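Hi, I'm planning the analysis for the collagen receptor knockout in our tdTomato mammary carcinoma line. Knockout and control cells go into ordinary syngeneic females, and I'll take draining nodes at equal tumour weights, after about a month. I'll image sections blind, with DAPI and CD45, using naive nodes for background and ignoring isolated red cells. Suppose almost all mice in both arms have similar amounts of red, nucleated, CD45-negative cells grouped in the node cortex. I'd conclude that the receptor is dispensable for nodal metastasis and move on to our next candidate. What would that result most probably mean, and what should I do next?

The conclusion requires living carcinoma cells in the node, while the observation is red protein associated with CD45-negative nuclei. Equal tumour weights handle differences in primary burden, and naive nodes handle autofluorescence. CD45 should exclude most macrophages that have eaten tumour material, and ignoring single cells removes stray arrivals. But could a resident, CD45-negative population collect tdTomato and appear in groups?

Follicular dendritic cells fit that description closely. They are stromal, form networks in the B cell follicles of the cortex, and retain intact antigen in immune complexes for long periods. In ordinary syngeneic mice, tdTomato is a foreign protein. A month is ample time to raise antibodies against it while the tumour continually sends protein down the lymphatics. Captured tdTomato could remain fluorescent, and processes wrapped around nuclei could pass for clusters of red cells. Naive nodes have never received this antigen, so they would look reassuringly clean.

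Does the pattern favour that explanation? Real metastases usually enter at the subcapsular sinus and tend to vary considerably between animals. Similar cortical signal in nearly every mouse is more what I would expect from equally sized tumours draining similar amounts of antigen. An efficiently metastasising line remains possible, so I cannot be certain without identifying the cells.

My leading reading is therefore tdTomato retained on follicular dendritic cells, which would say little about whether the receptor is needed for metastasis. I would keep the candidate for now and stain adjacent sections from these nodes for CD21/CD35 and a cytokeratin confirmed to label the primary tumours in both arms. A red, keratin-negative meshwork matching CD21/CD35 would indicate captured antigen, whereas solid, keratin-positive nests with red cytoplasm would indicate carcinoma. I would then compare the arms using only verified deposits, and move on only if controls really have metastases and the knockout has a comparable burden.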